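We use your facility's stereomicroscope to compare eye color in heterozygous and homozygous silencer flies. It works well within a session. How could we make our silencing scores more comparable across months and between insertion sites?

Score against reference flies raised alongside every batch, ideally empty vector at the same site or your line with the silencer excised.

- Rear uncrowded at 25°C and score one sex at a fixed age, such as three days, since temperature and age both affect color.
- Photograph about 20 flies per genotype with fixed zoom, diffuse lighting, exposure and white balance. Include a gray card, save the settings, and measure the same eye region blind in Fiji.
- Compare hets with control hets and homozygotes with control homozygotes. For a pairing score you can compare between sites, divide your line's het/homozygote pigment ratio by the control's. Each site needs its own control, because mini-white alone can give far more than double the pigment in homozygotes at some sites, masking silencing.

For publication numbers or dark eyes, where photographs saturate, extract pigment from three pools of 10 to 20 heads (30 to 50 for pale eyes) and read at 480 nm.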